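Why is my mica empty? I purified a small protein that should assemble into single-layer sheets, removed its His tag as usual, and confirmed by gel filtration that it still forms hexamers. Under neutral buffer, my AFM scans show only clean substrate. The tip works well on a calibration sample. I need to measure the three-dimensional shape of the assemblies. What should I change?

Most people would add magnesium and load more protein. That may well produce sheets, but direct adhesion can pull them flat, so a beautiful image could give you the wrong shape.

Go back to the uncleaved protein, linker included. Mica is negatively charged, and you probably removed the part that would have anchored your protein. A cationic tag can act as a flexible tether, holding the sheet while letting it bend.

Deposit 50–100 ng in MES at pH 6.5 with no divalent cations. The pH matters because histidines gain charge below 7. If the surface stays empty, drop half a pH unit or add a little protein, since coverage can rise abruptly. Rescan for up to an hour until you have separate islands, and leave out glutaraldehyde.

Measure heights against bare mica. A tethered layer should stand slightly taller than the protein's structural thickness. For each patch, slope is arctan(rim rise / horizontal distance).

This advice rests on one protein family, and some tethered proteins stay flat. If yours curves, see whether it still does with another linker.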